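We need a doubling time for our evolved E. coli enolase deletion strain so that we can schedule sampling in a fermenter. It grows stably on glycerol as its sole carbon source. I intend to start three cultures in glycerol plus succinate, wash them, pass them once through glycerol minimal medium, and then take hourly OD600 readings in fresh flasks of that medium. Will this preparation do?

Yes, it will. Glycerol in a starter is a concern when you undo an evolved mutation and look for loss of growth, because suppressor mutants can conceal that loss. Your strain already grows steadily on glycerol alone and you are reverting nothing, so there is no loss to conceal. The glycerol passage also lets the cells adjust to the measurement medium. For each flask, fit the natural logarithm of blank-corrected OD600 against time during exponential growth, and divide ln 2 by the slope. Go ahead with the starters you planned.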